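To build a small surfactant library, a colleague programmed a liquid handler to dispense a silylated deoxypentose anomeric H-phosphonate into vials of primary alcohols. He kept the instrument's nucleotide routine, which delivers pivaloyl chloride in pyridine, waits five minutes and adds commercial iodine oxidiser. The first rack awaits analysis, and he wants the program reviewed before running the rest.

Switch the coupling solvent to 2,6-lutidine, and replace the oxidiser with iodine in 50:1 lutidine/water, since commercial solutions usually contain pyridine. At either stage, pyridine could displace the activated anomeric phosphorus group, making an N-glycosyl pyridinium salt a major by-product. Lutidine's methyl groups hinder that attack. Extend the wait to about a day, and confirm complete coupling by ³¹P NMR before oxidising for an hour at 0 °C. Budget for yields around 40%, but check one vial first, because experience with this chemistry is limited to one sugar.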